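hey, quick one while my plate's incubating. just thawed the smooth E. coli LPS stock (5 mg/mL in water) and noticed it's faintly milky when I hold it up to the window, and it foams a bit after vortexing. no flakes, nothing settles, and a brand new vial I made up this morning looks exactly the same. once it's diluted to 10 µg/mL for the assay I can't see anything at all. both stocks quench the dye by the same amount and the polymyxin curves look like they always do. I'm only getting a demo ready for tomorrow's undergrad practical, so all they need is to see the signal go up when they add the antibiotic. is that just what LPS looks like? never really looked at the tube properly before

Yes, that's just what smooth LPS looks like at 5 mg/mL. It's amphiphilic, so it forms aggregates that scatter a little light, and it foams like a weak detergent. At 10 µg/mL there's too little to see. With a fresh vial looking identical and your polymyxin curves behaving as usual, there's nothing to fix.

For tomorrow, keep it in the fridge overnight and vortex well before diluting, then let the foam settle so you pipette the right volume. Have the students mix their wells gently, since bubbles can upset the readings.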